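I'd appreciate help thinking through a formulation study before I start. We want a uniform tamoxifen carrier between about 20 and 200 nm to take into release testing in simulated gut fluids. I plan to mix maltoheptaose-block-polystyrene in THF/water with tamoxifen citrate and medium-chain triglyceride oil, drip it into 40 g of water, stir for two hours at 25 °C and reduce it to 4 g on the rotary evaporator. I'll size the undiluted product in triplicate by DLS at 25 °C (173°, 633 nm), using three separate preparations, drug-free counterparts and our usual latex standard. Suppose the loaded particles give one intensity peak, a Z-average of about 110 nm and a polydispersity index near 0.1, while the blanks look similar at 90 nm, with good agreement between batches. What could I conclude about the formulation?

The telling detail is a polydispersity index near 0.1 together with a single peak in the intensity distribution. DLS weights large particles heavily, with scattering per particle rising roughly as the sixth power of diameter at the small end of this range, so it is reasonable to ask whether one peak at one angle could conceal a mixture.

To change your decision, a substantial share of the carrier would have to lie outside 20–200 nm. Backscatter is less sensitive to very large objects than forward scatter, but an appreciable population of suspended aggregates would still raise the index, add a tail or make repeat readings erratic. Your three preparations would show none of those signs. Small particles are easier to hide, but the plausible ones here are polymer micelles a few tens of nanometres across. They would be around the lower end of your window, and the lipophilic drug should favour the larger, oil-filled particles. Neither possibility gives you a reason to hold the formulation back.

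You could therefore conclude that the method reproducibly gives a narrowly distributed dispersion with a mean hydrodynamic diameter of about 110 nm, comfortably within your target. An index of 0.1 corresponds to an intensity-weighted standard deviation of roughly 35 nm, which is good uniformity for nanoprecipitation. The latex standard checks the instrument, while agreement between separate batches shows that the preparation itself is repeatable.

The blanks show that the particles form without tamoxifen, and that including it adds about 20 nm without broadening the distribution. That shift is consistent with drug incorporation, with the amount loaded coming from the drug assay you will use for the release work. The formulation would meet your size and uniformity criteria, and you could take it into simulated gut fluids.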